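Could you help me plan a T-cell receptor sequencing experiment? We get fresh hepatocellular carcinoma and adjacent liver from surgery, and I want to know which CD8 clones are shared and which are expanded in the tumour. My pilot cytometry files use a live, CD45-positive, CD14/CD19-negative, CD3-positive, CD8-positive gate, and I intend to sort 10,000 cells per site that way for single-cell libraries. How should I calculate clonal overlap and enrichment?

Change the sort first, because both calculations depend on which cells reach the tube. Real CD8 T cells in liver can carry CD14, apparently obtained from myeloid cells. Your gate could discard anywhere from a few percent to almost half, and possibly a larger share in tumour than in adjacent tissue. These cells tend to be resident and strong cytokine producers, so clones concentrated among them would look falsely rare.

1. Separate CD14 from the CD19 dump, and block Fc receptors.
2. Sort all live, strictly single, CD45-positive, CD19-negative lymphocytes bearing CD3 and CD8, including CD56-positive ones.
3. Record their CD14-positive fraction against a fluorescence-minus-one control. Experience is mixed across labs, so this tells you what dumping would cost in your specimens.
4. Check that those events resemble other CD8 cells in size, CD45 and receptor staining, ideally with imaging. Missing CD14 transcripts won't make them artefacts, since acquired protein needs none.
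5. Then downsample each pair to equal cell numbers, calculate Morisita–Horn overlap, and compare each clone's share of total CD8 cells between sites.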